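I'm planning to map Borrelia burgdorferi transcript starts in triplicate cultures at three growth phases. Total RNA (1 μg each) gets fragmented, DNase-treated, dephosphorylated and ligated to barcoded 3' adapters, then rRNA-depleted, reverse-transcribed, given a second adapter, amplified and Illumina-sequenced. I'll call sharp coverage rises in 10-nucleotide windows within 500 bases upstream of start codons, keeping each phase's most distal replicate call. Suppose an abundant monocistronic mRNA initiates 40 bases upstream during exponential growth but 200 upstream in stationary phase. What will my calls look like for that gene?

If these calls were wrong despite good libraries and agreeing replicates, the likeliest unseen step would be equating an RNA's 5' end with its initiation site. This chemistry does not distinguish primary from processed ends, so reproducible cleavage could pass for a start. To hide the stationary start, however, processing would have to remove the leader from nearly all molecules. A downstream processed end would otherwise lose to the more distal true one, and nothing given suggests such complete processing.

The distal rule could also conceal the switch, since a single exponential replicate with a rise at 200 bases would set that phase's call. This requires enough long transcript to pass the threshold. RNA carried over from a stationary inoculum should have decayed and been diluted, and a monocistronic gene gives little reason to expect upstream read-through. Inspecting the individual replicate calls would reveal a stray one.

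Fragmentation and size selection could lose some terminal fragments, but an abundant mRNA should supply plenty. Random breaks are scattered, whereas the original 5' end recurs. Dephosphorylation does not prevent its capture, because the second adapter joins the cDNA after reverse transcription.

The calls should therefore fall about 40 bases upstream in exponential phase and about 200 upstream in stationary phase, to roughly the 10-nucleotide resolution of the windows. Both lie within the search range, and selecting calls separately for each phase preserves the roughly 160-base shift. The remaining phase should give the most distal start that is appreciably used at that time.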